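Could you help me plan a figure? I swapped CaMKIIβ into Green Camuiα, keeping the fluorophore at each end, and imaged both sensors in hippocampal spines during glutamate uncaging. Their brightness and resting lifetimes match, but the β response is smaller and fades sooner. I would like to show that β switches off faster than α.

Normally you would normalize and compare decay constants, but that assumes both sensors assemble. Tags that α tolerates appear to disrupt β holoenzymes, at least in cell-line lysate. Neighbouring subunits sustain activity by phosphorylating each other, so poor assembly could shrink and shorten responses, and rescaling cannot repair kinetics.

First run each sensor's lysate on Superose 6 with fluorescence detection, against a singly tagged reference of the same isoform. Later peaks indicate smaller species. If they appear, exclude cleavage, change linkers, and repeat sizing and imaging. Meanwhile, report a sensor difference, possibly caused by assembly.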